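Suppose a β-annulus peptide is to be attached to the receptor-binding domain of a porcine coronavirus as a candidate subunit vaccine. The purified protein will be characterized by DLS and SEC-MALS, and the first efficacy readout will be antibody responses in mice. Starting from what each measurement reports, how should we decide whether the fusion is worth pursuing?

Immunize with the folded, affinity-purified fusion beside matched unfused antigen, whatever its apparent size.

DLS reports diffusion in buffer, and SEC-MALS reports mass after dilution through a column. Neither observes behavior in tissue. Indeed, one viral receptor-binding domain bearing this peptide reads as mainly monomer yet lingers longer in mouse lymph nodes and is substantially more immunogenic. Hence absent particles cannot justify rejection. Nor does sizing identify the active species, so leave the preparation unfractionated.

This reasoning, though untried against rival selection rules, yields a decision: spend the extra mice, and advance the fusion if titers and neutralization clearly improve.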